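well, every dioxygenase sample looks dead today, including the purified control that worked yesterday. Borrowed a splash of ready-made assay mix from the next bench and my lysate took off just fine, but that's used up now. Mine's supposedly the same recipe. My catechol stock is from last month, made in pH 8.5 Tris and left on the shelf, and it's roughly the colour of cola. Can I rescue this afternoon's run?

Yes, very likely, with fresh catechol. It oxidises quickly in air at pH 8.5, and that cola colour means quinones and polymers that can inactivate the enzyme and swamp your absorbance reading. The borrowed mix shows that your lysate is fine.

Dissolve 11 mg of catechol in 1 mL of water for a 100 mM stock, and keep it on ice in foil. The solid should be white to pale tan, so borrow your neighbour's if yours is dark. Discard any mix containing the old stock, rinse the cuvettes and use fresh enzyme aliquots. Add catechol just before each reading, at your usual concentration or 100 to 200 µM.

Run the purified control and a blank without enzyme first. If you get yesterday's rate and a nearly flat blank, carry on and repeat today's earlier samples.

If the control is still dead, something else in your mix is wrong. Try the new catechol in your neighbour's buffer or fresh 50 mM Tris at pH 7.5, then run the whole set in whichever works.

From now on, make the stock daily or freeze single-use aliquots in water, discarding any that turn pink or brown.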